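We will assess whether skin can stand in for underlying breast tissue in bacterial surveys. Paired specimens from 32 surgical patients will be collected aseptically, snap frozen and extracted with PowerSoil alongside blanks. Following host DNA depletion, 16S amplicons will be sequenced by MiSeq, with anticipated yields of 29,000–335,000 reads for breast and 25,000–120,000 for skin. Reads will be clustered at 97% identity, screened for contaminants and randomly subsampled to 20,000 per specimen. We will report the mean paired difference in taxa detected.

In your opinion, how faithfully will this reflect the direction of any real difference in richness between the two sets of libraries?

The number of taxa detected rises with sequencing depth, because extra reads uncover rarer sequences. Breast libraries could be considerably deeper than skin libraries, so raw counts might favour breast. Here, however, every specimen is subsampled to 20,000 reads before taxa are counted, which removes that advantage. Even the smallest anticipated library, at 25,000 reads, leaves some room for contaminant removal, so depth should cost few if any pairs.

The mean paired difference should therefore faithfully reflect the direction of a real richness difference at this common depth. Subsampling misses some very rare taxa and adds a little noise, but the 32 pairs help average that noise out. The comparison is sound as planned.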